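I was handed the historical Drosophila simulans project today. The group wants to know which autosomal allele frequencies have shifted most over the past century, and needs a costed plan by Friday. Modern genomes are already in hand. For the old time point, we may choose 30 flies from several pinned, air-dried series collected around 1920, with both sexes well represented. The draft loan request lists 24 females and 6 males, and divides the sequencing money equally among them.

My frequency estimates depend on how many old alleles I can call. A good genome gives me two per autosomal site, while a weak one may give only one, so specimen choice comes first.

The draft favours the bigger sex, which began with more DNA. But in little dried flies, survival of that DNA appears to be what counts, and females may decompose longer before drying out. A 1 mg male should have enough. Males carry just one X, at half depth, which costs nothing for an autosomal question.

I'll estimate weak libraries as females × (1/3 to 1/2) + males × 0.1. The draft gives about 9 to 13. Reversing it to 6 females and 24 males gives about 4 to 5. I'll request that, with several times more reserve per female than per male.

Support for this is limited and other labs' experience varies, so I'll draw both sexes from the same series and compare their autosomal quality within each. That keeps age and handling from posing as a sex effect.

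At the bench, each intact fly gets two unshaken hours at 56°C in lysis buffer with proteinase K. Paired 50 bp reads will cover the roughly 50 bp inserts. I'll buy a shallow run and revise the split from insert length, mapped fraction and duplication.

Once the full data arrive, I'll verify sex by X-to-autosome depth, expecting about 0.5 in males and 1 in females. Anything short of 10× or 80% breadth gets flagged, then topped up if unique molecules remain. Persistently weak genomes contribute their most frequent base and add one allele to my denominator.

Finally, damage could pass for rare alleles that have since disappeared. If old singletons are about 60% A/T or more, against roughly 55% in modern flies, I'll suspect deamination and exclude them wherever rare alleles matter.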